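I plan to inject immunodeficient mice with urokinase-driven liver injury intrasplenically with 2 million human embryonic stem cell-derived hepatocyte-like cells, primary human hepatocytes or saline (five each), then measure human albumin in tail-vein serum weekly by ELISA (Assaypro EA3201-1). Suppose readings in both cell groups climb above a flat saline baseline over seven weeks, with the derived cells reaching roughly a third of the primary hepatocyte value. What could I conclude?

Human albumin can originate only from the injected cells. These pass from the spleen through the portal vein to the liver, although many die and some stay in the spleen, where survivors can also secrete. Albumin carried in with the inoculum or released by dying cells could give an early signal, but it clears over days in mice and cannot explain a seven-week rise.

Secreted albumin then distributes between plasma and tissue fluid and is catabolised. These losses should be similar in both cell groups, and little is left in the clot, so serum concentration tracks total graft output.

In the ELISA well, abundant mouse albumin could bind the antibodies. However, saline animals have the same albumin and the same liver injury, and their baseline stays flat. To mimic the result, mouse albumin would have to climb substantially in transplanted animals alone, and even a doubling would only roughly double its background contribution. Cross-reactivity is therefore an unlikely explanation. The final ratio requires only the usual baseline subtraction and dilution into the standard range.

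The supported conclusion is that the derived cells survived, engrafted and secreted increasing amounts of human albumin, reaching roughly a third of the output of primary hepatocyte grafts from the same cell dose. That figure combines surviving cell number with secretion per cell, and the rise could reflect proliferation, maturation or both. Human-specific staining of liver and spleen would establish graft size and location, while other hepatocyte functions would need their own assays.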